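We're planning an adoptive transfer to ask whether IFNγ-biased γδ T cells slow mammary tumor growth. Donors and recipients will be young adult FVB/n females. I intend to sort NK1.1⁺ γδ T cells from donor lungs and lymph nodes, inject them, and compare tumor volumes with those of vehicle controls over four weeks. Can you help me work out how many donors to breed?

Donor numbers depend on the gate, and yours would probably transfer an IL-17-biased population. NK1.1 tracks CD27⁺, IFNγ-biased cells in C57BL/6J but tilts toward their CD27⁻ counterparts in FVB/n.

First, stain a stimulated donor sample for CD27, NK1.1, IFNγ and IL-17A. If gating on CD27⁺ raises the IFNγ-positive proportion and cuts the IL-17A-positive proportion compared with all γδ T cells, attempt a CD27⁺ sort with no NK1.1 requirement. There are no established purity or recovery figures to budget from, so divide the total cells needed by your own yield per donor and breed accordingly.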